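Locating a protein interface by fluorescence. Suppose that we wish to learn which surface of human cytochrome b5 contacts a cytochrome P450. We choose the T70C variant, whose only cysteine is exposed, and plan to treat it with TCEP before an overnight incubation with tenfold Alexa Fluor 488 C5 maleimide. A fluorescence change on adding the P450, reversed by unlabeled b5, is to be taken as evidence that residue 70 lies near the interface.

The inference requires the dye to be on residue 70, and this preparation does not ensure it. T70C exists mainly as a disulfide dimer that survives TCEP treatment. Meanwhile, tenfold maleimide left overnight at pH 7.4 and room temperature labels most lysine positions and the amino terminus, even in cysteine-free b5. Such a probe still gives a binding signal that unlabeled protein reverses. The experiment would appear to succeed while pointing to a surface that might have no part in the contact.

The resistance to TCEP may reflect the treatment conditions more than the dimer itself, but the procedure is the same either way, because DTT does reduce it.

1. Set aside an untreated aliquot. Incubate the rest with 10 mM DTT for 30 minutes at room temperature.
2. Desalt thoroughly, as residual DTT consumes the dye.
3. Compare untreated and reduced, desalted samples on a nonreducing gel. The material for labeling should be essentially all monomer.
4. Directly after desalting, add a fivefold molar excess of dye. Allow two hours at room temperature, then remove free dye. In T70C this gives almost complete labeling restricted to the cysteine, probably owing to the liberated thiol and the briefer reaction.
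5. Put cysteine-free b5 through the same steps and confirm that it takes up very little dye. Inspect the T70C product for a fluorescent band at twice the monomer mass, which warns of dye on other groups.
6. Digest with trypsin and perform tandem mass spectrometry. Allow additions of 698.099 and 716.110 Da on cysteine, lysine and the amino terminus. A dye-to-protein ratio of one cannot replace this step.

Poor incorporation calls for another look at reduction and desalting, with dye and time held fixed. Any further variants used to outline the interface need their own checks. Begin the P450 titrations with the batch whose map shows dye on Cys70 alone.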